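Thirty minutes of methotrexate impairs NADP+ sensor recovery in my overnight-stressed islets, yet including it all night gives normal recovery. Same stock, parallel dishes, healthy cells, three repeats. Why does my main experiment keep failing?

Your overnight experiment probably isn't failing, but it can give a false negative. Brief methotrexate blocks folate cycling, while prolonged exposure can also inhibit NAD kinase, which makes NADP+. Stressed beta cells appear to enlarge their NADP+ pool and recruit folate cycling to reduce it. Late inhibition leaves that extra NADP+ oxidised, whereas overnight drug may stop it forming, so recovery looks normal.

Keep the overnight stress and make methotrexate for the final 30 to 60 minutes your main test. Fit plateau and half-time separately, because recovery can be incomplete without being slower. The kinase explanation isn't proven, so measure total NADP+ plus NADPH in extracts. It predicts a stress-induced rise that only overnight drug prevents.

If the pools don't fit, check that the overnight islets are still inhibited. Methotrexate is fairly stable and is retained as polyglutamates, but DHFR can accumulate, and any drug-free loading or imaging period could matter. Run stressed islets with vehicle, 30 minutes of drug, overnight drug, and overnight drug plus a fresh dose for the last 30 minutes. Keep it present throughout imaging and match the medium changes. If the fresh dose restores the defect, the problem was exposure. If it doesn't, try a severalfold higher dose to check for escape.

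The islets could also be compensating. To find a replacement source, briefly inhibit G6PD in both overnight groups, titrating G6PDi-1 over roughly 5 to 50 µM. Greater sensitivity after overnight methotrexate would implicate the pentose phosphate pathway. If there's no difference, consider cytosolic isocitrate dehydrogenase and malic enzyme, both plausible suppliers in beta cells. Hold glucose constant, including an hour of equilibration, because it strongly affects islet NADPH.

Another possibility is that overnight methotrexate blunts the stress response, so the dependence never develops. Measure your usual stress markers in both groups, and test acute drug on unstressed islets. Also compare baseline and peak signals before normalising, since a smaller excursion can look like normal recovery.

Before attributing the acute effect to folate-derived NADPH, try reproducing it with a different inhibitor, such as LY345899 or the SHMT inhibitor SHIN1, because methotrexate has several targets. If that agrees, a series at 0.5, 2, 6 and 16 hours, all ending together, will show how quickly the effect disappears.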